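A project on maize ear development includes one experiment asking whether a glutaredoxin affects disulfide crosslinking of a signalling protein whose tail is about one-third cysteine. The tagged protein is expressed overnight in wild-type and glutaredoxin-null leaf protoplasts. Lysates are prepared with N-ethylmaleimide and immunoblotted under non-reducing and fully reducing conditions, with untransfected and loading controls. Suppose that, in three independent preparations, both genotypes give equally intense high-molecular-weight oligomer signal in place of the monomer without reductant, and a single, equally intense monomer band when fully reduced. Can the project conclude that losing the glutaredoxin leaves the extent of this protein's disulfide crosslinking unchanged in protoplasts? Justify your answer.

Let's start with what the blots establish. The untransfected control tells us that the signal is our protein, and its collapse to one band on reduction tells us that the oligomers depend on disulfides. Equal reduced bands, with the loading controls, rule out an appreciable difference in abundance. We might worry about oxidation during lysis, but N-ethylmaleimide is there to block free thiols, so that is not our leading concern.

Now let's draw the same protein in each genotype, with a tail that is one-third cysteine. On the wild-type side we give each molecule two or three disulfides to its neighbours, and on the null side we give it ten. In both drawings every molecule belongs to a large complex, so neither gives any monomer. Both run near the top of the gel, where size is poorly resolved, and both carry the same number of tags, so their signals are equally intense. After full reduction, both give the same monomer band. We have reproduced every observation with a severalfold difference in crosslinking.

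Is that a contrived case? With one or two cysteines per molecule, loss of monomer would track bond formation fairly well. With this many, a single intermolecular bond removes a molecule from the monomer band while leaving numerous sites on which a glutaredoxin could act. Moreover, the wild type already has no monomer left, so the increase in oxidation we might expect in the null has no room to show. Overnight overexpression may contribute to that ceiling, and three preparations only show that we reach it reproducibly.

So we cannot conclude that the extent of crosslinking is unchanged, since this saturated readout could easily conceal a substantial effect. We can report that the protein forms disulfide-linked oligomers with or without the glutaredoxin. To compare extent, we should measure the oxidized fraction of its cysteines by differential thiol labelling in both genotypes.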